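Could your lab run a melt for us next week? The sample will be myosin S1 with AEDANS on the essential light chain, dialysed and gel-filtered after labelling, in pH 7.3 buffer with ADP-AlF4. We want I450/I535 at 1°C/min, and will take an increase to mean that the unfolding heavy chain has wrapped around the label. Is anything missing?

Unreacted dye would be most people's first worry, but your dialysis and gel filtration take care of that.

My question is whether the labelled part stays put, as your interpretation assumes. Subunits held by weak contacts can be shed on warming, and a shed subunit offers a probe surroundings of its own, which may mimic deeper burial.

Your light chain can in fact emit some 5 nm bluer after leaving the heavy chain. An increase would most likely mean that it is released as the regulatory domain unfolds, so you'd be describing tighter contact just as contact was being lost.

Send us some labelled chain without heavy chain too, as that shift isn't established for every site. We'll record both samples cold, with 365 nm excitation, and heat both at your chosen rate. Provided the lone chain is the bluer of the two and its ratio holds steady, assign the S1 step to probable release.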